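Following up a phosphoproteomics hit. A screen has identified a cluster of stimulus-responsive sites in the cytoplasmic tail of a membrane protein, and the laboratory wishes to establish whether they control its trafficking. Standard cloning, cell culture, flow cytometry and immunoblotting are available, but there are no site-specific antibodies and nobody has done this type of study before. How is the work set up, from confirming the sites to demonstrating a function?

Start by checking the site assignments in the spectra, since neighbouring sites are easily confused. Make tagged wild type and a mutant with the cluster changed to alanine (phenylalanine for tyrosines), using an extracellular tag placed after any signal peptide. Mutate sites in or beside predicted sorting or binding motifs separately, singly and together, since substitution itself may weaken partner binding.

Express the constructs stably at near-endogenous levels, ideally in knockout cells. Confirm phosphorylation on Phos-tag immunoblots over 0 to 60 minutes of stimulation, looking for a shift lost with lambda phosphatase and reduced in the mutants.

Next, measure surface and total protein by flow cytometry, with and without stimulus. For internalisation, bind antibody on ice, warm for 0 to 30 minutes and stain what remains outside.

If a mutant differs, subdivide its sites and test whether inhibiting the likely kinase reproduces the effect. If not, check partner binding before crediting phosphorylation. Treat phosphomimetics as supporting evidence, since they often mimic poorly.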